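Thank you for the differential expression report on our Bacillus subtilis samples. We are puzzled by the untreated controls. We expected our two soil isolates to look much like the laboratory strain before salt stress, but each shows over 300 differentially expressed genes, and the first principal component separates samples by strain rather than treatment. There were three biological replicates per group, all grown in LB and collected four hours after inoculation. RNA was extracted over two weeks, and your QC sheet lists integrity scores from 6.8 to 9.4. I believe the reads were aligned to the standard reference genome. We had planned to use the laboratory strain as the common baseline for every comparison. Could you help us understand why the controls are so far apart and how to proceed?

The likeliest explanation is that the strains really differ. Laboratory B. subtilis is domesticated, with altered motility, biofilm and surfactin traits, so 300 genes and separation by strain are unsurprising. I would use each strain's own untreated samples as its baseline, then compare salt responses with a model containing strain, treatment and their interaction.

Three things could be widening the gap. Genes that are missing or divergent in the isolates look repressed when aligned to the standard reference, so we should compare mapping rates and look for blocks of near-zero counts, especially in prophages. Four hours in LB can also fall near the end of exponential growth, so please check any recorded ODs, while we look for shifts in early sporulation genes. Finally, extraction date or RNA integrity could track with strain. A score of 6.8 is usually usable, but please send the dates so we can plot both against the principal components and adjust where they vary within groups.

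If mapping is the issue, sequencing both isolates and recounting shared orthologs should rescue the existing data. I would repeat the experiment only if growth phases clearly differed or extraction batches coincide with the groups being compared. In that case, add salt at a matched OD600 of about 0.4 and include every group in each extraction batch.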